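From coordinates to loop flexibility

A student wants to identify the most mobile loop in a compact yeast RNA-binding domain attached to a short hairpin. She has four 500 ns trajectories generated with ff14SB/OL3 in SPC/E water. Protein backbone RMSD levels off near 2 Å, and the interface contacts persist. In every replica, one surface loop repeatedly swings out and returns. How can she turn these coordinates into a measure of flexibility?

Each saved position combines overall tumbling, an average structure and an internal displacement. Superimposing the protein core removes tumbling, leaving r(t) = m + u(t) for each atom, where m is its mean position. Because u averages to zero, its size is measured by

RMSF = √⟨|r(t) − m|²⟩.

Now suppose the structure also deteriorates, adding a slow drift d(t). If drift and thermal motion are uncorrelated, their variances add:

RMSF² = ⟨|u|²⟩ + ⟨|d − ⟨d⟩|²⟩.

A large value thus means flexibility only when the second term is small. That term can grow when polarizable O3P water disorganizes an ff19SB protein, or when OPC disrupts an interface or intricate RNA fold over microseconds.

Her solvent is SPC/E with ff14SB/OL3, which largely preserves such structures where tested. The level RMSD and reversible swings agree with negligible drift, so the ordinary interpretation applies.

She should discard equilibration, align on the core, calculate Cα RMSF in each replica, and plot the mean and spread by residue. The loop with the highest reproducible peak is the most flexible in this model.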